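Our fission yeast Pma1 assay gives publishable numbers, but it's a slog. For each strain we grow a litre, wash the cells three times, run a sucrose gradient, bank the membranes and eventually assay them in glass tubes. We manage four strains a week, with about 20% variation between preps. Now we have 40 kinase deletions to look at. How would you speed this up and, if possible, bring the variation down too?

I'd drop the gradient and screen crude membranes in microplates. Grow 50 ml cultures to the same mid-log density, wash once, and bead-beat 12 at a time in cold buffer with protease inhibitors. Clear at 3,000 g for five minutes, then pellet at about 20,000 g for 30 minutes.

Assay 1 to 3 µg protein in 50 µl at pH 6.0 with 5 mM MgATP, with and without 100 µM vanadate, using a colorimetric phosphate readout. Include 5 mM azide, 50 mM nitrate and 0.2 mM molybdate to suppress competing enzymes. Add a second condition near 1 mM ATP, since regulation often changes affinity.

Your washes may be causing much of the variation, because Pma1 deactivates within minutes without glucose. Keep glucose present, or give every sample a timed ten minutes in 2% glucose, then harvest promptly and assay that day. Banking may add variation too, since crude budding yeast membranes can lose about half their Pma1 activity in frozen storage. Yours may keep better, so compare fresh and thawed portions before relying on it. Put a fresh wild type in every batch and an aliquot of pooled membranes on every plate to separate prep variation from assay drift, checking that the pool holds its activity.

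First compare both methods on wild type, with and without glucose. Include wells with 40 µM oligomycin, which spares Pma1, to see whether other ATPases contribute vanadate-sensitive background that needs subtracting. If the activation holds up, three independent cultures per deletion, randomised across batches, should take about three weeks. If the background is too high, try differential centrifugation with an extra membrane wash. Save the gradient for hits, and check their Pma1 levels to distinguish abundance from activation.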